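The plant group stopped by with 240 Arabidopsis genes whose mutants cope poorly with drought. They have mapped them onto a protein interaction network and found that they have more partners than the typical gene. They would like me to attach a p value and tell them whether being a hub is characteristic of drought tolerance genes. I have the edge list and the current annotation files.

I expect plenty of hormone signalling and transcriptional regulation here, and such proteins may be well connected regardless of drought. Testing against the whole network would blend those explanations. My comparison should be with other genes in the same lines of work.

First I'll gather biological process terms with their ancestors, discarding evidence that is electronic or comes from physical interactions. I'll keep terms with at least n genes and no child that large, tuning n to leave a few dozen. Only annotated network genes take part.

Next I'll pick as many non-drought genes as there are eligible drought genes. Annotations overlap, so the set must be adjusted as a whole: substitute one gene at random, retain the substitution if Σ(drought count − control count)² over terms shrinks, and continue to a plateau, capped at 100,000 attempts.

Across 1,000 independent sets, the share with median degree at least as high gives my one-sided p. I'll show plain random sets alongside. Support for this approach comes from human genes, so I'll check fit and overlap, then rerun with finer terms.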